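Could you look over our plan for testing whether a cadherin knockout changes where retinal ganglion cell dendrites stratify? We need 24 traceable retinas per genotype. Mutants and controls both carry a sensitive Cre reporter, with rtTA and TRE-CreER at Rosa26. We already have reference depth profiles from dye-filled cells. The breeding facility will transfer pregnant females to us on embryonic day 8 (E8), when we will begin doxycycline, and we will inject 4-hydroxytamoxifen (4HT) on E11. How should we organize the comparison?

Have the facility begin doxycycline on E3, or transfer the females as soon as they are plugged. By E8, the idle Tet promoter may no longer be inducible, probably owing to epigenetic silencing. You could end up with no dendrites to compare, however much 4HT you inject. Aim for E2–E4, because exposure from conception allows untimed labeling.

Pilot 1 mg/mL in water through E12. Keep that constant while titrating a single intraperitoneal 4HT injection on E11. Add doxycycline-only litters to measure background, and a positive control given doxycycline from conception plus 4HT. If background appears, use less doxycycline or begin on E4.

Classify retinas as empty, sparse (1–50 cells), or crowded, and adopt the regimen with the best traceable yield for both genotypes. Collect at least 24 divided by each genotype's usable fraction, across several litters. A fraction of 0.5 would mean 48 each. Do not count a patch as one recombination event.

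The timing evidence is limited, so confirm labeling in the pilot before breeding the full cohort.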